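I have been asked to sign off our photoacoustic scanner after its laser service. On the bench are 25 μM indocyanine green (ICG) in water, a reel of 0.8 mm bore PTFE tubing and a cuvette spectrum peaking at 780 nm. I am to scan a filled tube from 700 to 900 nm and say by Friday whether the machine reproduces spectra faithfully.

The natural first move is to divide by pulse energy and overlay the cuvette curve. But I could fail a healthy scanner that way. Aqueous ICG adsorbs to PTFE and apparently aggregates there, so I should expect a peak near 800 nm and two bands closer in height. Energy correction cannot undo a change in the dye.

I need absorbers that stay stable. I'll match copper sulfate and nickel sulfate to the dye's peak absorbance, take their cuvette spectra, and scan them beside the dye and a water blank in identical tubes.

Before drawing any regions, I'll look at the cross-sections. An ICG ring beside filled sulfate discs means dye on the wall, whereas rings everywhere suggest bandwidth or reconstruction. Then I'll average each whole tube, wall included, subtract background to get S(λ), and calculate P(λ) = S(λ) × A_copper(λ) / S_copper(λ), where A is cuvette absorbance.

My sign-off rests on nickel matching its cuvette curve, since copper matches automatically. If only ICG disagrees, I'll leave the wavelength axis alone. The 20 nm estimate is too thinly supported to subtract.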